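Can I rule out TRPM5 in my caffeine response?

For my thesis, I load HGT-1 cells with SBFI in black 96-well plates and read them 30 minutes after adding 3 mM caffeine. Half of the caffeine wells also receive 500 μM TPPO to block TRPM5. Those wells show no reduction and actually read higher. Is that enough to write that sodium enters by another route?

Knock down TRPM5 before concluding anything. Verify by qPCR, then compare R(caffeine)/R(vehicle) − 1, using 340/380 ratios, against mock and non-targeting controls. Expect most of the response to disappear.

Your TPPO dose raises the signal by itself, roughly matching caffeine, so together they about double the response even though TRPM5 contributes. This is established only for that concentration in HGT-1 cells, so check with TPPO-only wells. Use knockdown for TRPM4 too. The alternative blockers are also unreliable, as nicotine lowers baseline sodium and 9-phenanthrol overlaps the dye's spectrum.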